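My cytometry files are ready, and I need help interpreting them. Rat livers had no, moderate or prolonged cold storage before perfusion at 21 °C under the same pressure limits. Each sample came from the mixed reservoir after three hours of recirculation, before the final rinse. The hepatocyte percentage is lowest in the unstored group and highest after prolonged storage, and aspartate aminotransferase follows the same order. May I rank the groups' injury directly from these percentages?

You may. The order can reverse when cells are counted in the first effluent, which leaves the organ before a severely injured liver has released most of its intact hepatocytes. Your samples came from the reservoir at the end of recirculation and already include those late cells.

Go ahead with the ordinary comparison. Plot every liver's percentage by storage group, show the spread, and add the absolute counts and enzyme values. Read a higher group share as greater injury, which makes prolonged storage the most damaging of your conditions.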